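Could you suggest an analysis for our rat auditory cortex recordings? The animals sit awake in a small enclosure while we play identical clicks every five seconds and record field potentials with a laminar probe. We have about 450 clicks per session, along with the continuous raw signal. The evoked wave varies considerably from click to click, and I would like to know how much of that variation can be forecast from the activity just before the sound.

Predict from prestimulus voltage and a synchronization ratio, and fit the ratio's frequency band for each session. The customary 1–5 Hz numerator comes from anesthesia, while waking states also differ at higher frequencies. In awake mouse barrel cortex, it can cost about a third of the predictable variance. That benefit is unconfirmed for rat auditory cortex, so build in a comparison.

Set aside 30% of clicks. On one channel near layer 4, reduce the first 25 ms of the response, minus onset voltage, to two principal components. Define voltage level as the final 10 ms prestimulus mean minus the mean from 1000 to 200 ms before the click, avoiding filters that spread the response backward.

From the preceding two seconds, calculate power(a–b Hz)/power(1–50 Hz). Try several values of a starting at 1, and take b from 5 to at least 40. Regress the component weights on level and ratio, selecting the band by five-fold cross-validation within the training clicks.

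Report held-out variance explained for both your band and 1–5 Hz. Trust a gain only if it exceeds two resampling standard errors and shuffled trials predict nothing.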